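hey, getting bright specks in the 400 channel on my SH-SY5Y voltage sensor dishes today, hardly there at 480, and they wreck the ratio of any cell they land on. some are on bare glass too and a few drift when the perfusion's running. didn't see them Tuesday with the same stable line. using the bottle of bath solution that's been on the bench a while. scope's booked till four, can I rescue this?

Yes, probably. My bet is particles from that bottle, either precipitate or microbial growth. Specks on bare glass that move with the flow point to something in the bath, and their extra 400 signal drags down your 480/400 ratio.

Put some of the old solution in a clean, cell-free dish and image it at 400 beside a fresh sample, focusing on the glass. Check the perfusion outflow too.

- If the old solution has specks, replace it with fresh, 0.22 µm filtered solution. Don't just filter the old bottle, since that won't remove bacterial products or restore precipitated calcium.
- If only the outflow has them, the reservoir or tubing is shedding. Swap it, or bypass it and exchange solutions by pipette.
- If both are clean, suspect debris or contamination in the cultures. Check an untouched dish in transmitted light, and discard any with budding cells or swimming rods.

Before reconnecting, flush the lines with distilled water and then fresh bath until the outflow looks clean. Rinse each dish two or three times with warm solution, gently down the wall because SH-SY5Y lift easily. Start with dishes that never saw the old bottle. If you have stocks ready, you could be imaging again in about half an hour.

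For remaining specks and the images already taken, mask them using the raw 400 image, expand the mask by a few pixels, and exclude the same pixels from both channels. Take the background from a clean area nearby, and check every frame because the specks move. Drop cells with too little clean membrane left, using the same rule across conditions.

Flag the dishes that got the old solution, and repeat those if it turns out to be contaminated, as their potentials may really have changed.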